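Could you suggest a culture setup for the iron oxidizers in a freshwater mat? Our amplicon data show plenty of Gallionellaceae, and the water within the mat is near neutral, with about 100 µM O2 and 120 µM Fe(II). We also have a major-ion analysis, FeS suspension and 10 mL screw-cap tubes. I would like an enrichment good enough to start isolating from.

Give the cells somewhere to settle that has your field chemistry. In liquid over a flat FeS plug, they sink with their oxides onto a nearly anoxic surface. A semisolid overlay holds them up, but supplies far less oxygen and iron than your mat does.

1. Match the medium to your water's Na, K, Mg and Ca. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.
2. Set 1–2 mL of medium with 0.5% agarose in each tube.
3. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose. Set 0.5–0.8 mL against one side at 45°, leaving part of the base bare. This FeS-free shelf is the essential feature.
4. Add 4 mL of liquid medium under air.
5. Follow shelf O2 and Fe(II) in uninoculated tubes for two weeks, adjusting plug size or liquid depth toward your field values.
6. Inoculate 100 µL of 10^-4 to 10^-6 mat dilutions. After 14 dark days at site temperature, harvest the shelf and choose tubes for isolation by qPCR.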